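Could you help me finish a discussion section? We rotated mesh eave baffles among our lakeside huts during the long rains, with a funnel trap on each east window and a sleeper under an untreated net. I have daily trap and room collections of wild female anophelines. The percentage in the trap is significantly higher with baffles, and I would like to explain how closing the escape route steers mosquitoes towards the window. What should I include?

Your baffles sit across the way in as well as the way out. They could leave fewer mosquitoes in the room, raising the percentage significantly without steering any. Before explaining anything, model trap, room and total counts separately, adjusting for hut, sleeper and date. Suggest diversion if the trap count increases and the total is maintained. If trapping is flat or down and room numbers drop, report no demonstrated gain, possibly with reduced entry. Other groups have had mixed results, so see which pattern your lakeside counts support.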